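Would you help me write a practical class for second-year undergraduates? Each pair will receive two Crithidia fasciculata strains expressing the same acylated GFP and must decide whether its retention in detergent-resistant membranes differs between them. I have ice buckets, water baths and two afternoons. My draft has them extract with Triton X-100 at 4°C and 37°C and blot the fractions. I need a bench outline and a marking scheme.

Give every pair a third bath, at 20°C, or your answer key could reward a false "no difference". In the related Lotmaria passim, acylated reporters pellet at 4°C and dissolve at 37°C in both wild type and the LpBBS2 mutant, yet at 20°C only wild type keeps them mostly pelleted. I suspect weaker raft binding in the mutant, but would save that for class discussion.

Rehearse first, as Crithidia may need another setting. Cool the middle bath if both strains release the reporter, or warm it if neither does. Replicate at the chosen temperature before printing the handout.

On the first afternoon, students extract equal cell numbers for 10 minutes in 1% Triton already at each temperature, spin, and match pellet and supernatant volumes. On the second, they probe blots of equal loadings, including cytosolic GFP lysis controls. Supply independent cultures so that pooled results provide biological replicates.

Award most marks for comparing pellet-to-soluble ratios at the middle temperature, and withhold the conclusion mark from anyone claiming equivalence from the endpoints alone.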